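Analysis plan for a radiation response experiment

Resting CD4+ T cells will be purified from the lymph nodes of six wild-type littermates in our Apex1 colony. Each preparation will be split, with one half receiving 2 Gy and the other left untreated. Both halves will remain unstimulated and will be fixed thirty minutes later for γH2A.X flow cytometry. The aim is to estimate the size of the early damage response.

The outcome will be median γH2A.X fluorescence, interpreted conventionally. Low staining can conceal abasic sites in proliferating Apex1-deleted lymph node T cells, where differing results among laboratories call for a local check and direct lesion measurement. Both groups here are resting cells with intact Apex1, so no additional assay is needed. For each mouse, we will subtract the untreated median from the irradiated median. We will report the mean paired difference with its 95% confidence interval, and interpret an increase as radiation-induced strand-break signaling.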